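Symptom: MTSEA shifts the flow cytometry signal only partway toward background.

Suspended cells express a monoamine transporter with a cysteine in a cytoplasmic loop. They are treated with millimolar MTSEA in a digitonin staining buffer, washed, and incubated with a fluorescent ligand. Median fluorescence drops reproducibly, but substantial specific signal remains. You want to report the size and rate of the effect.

Possible cause: Some transporters never met the reagent. The signal lost is the share modified multiplied by the effect of modification. MTSEA is described as permeant, yet inadequately permeabilized cells can shelter a cytoplasmic cysteine even from millimolar doses. Resolve this before fitting anything.

1. Make sure the signal represents binding, because permeabilization destroys uptake. Subtract fluorescence measured with a saturating competitor. A cytometer also counts internal dye, so check by microscopy that the specific signal lies at the plasma membrane.

2. Prepare tubes with several digitonin concentrations, from zero to beyond 25 μg/mL, keeping cell density constant. At each, apply 1 μM to 5 mM MTSEA for five minutes, then wash and stain.

3. Express each curve relative to cells given that digitonin concentration without MTSEA. This is the deciding comparison. If inhibition deepens as detergent rises, access was limiting, and you must extend the series until it levels off.

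4. Adopt the lowest dose that gives maximal inhibition and preserves binding. Detergent alone should nearly eliminate accumulation of a transported dye such as APP+ while leaving most membrane binding. The suggested range rests on one position in one cell line, so let your own titration decide.

5. Run the parent lacking the cysteine at that dose. Some inhibition is tolerable if it develops far more slowly, for example a hundredfold.

6. Calculate k = ln(2)/(t × IC50), with t in seconds and the half-maximal MTSEA concentration in molar units.

7. When comparing conformations, supply ligands or altered ions during modification only, then wash into one assay buffer. A faster reaction suggests a more open cytoplasmic pathway.

If residual binding persists on both the detergent and reagent plateaus, the modified protein may truly retain activity. Whatever its size, the loss does not establish that the residue contacts substrate.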